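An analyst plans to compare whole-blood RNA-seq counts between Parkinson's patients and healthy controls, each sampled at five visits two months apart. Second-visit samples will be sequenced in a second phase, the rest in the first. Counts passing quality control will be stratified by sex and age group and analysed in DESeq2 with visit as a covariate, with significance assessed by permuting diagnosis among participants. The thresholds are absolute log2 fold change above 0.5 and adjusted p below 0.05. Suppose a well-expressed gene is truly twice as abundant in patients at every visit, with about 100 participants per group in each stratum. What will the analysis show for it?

RNA-seq counts reflect a transcript's share of the sequenced RNA, scaled by library depth. DESeq2's size factors correct for depth and broad compositional differences, such as variable globin content, so one well-expressed gene that doubles against a mostly stable background retains its twofold difference. A shift in blood cell proportions could produce that doubling just as regulation within cells could. This affects the biological interpretation, but the whole-blood difference is real either way.

Sequencing phase coincides with the second visit, so their effects cannot be separated. However, both diagnostic groups appear in both phases, and the visit covariate absorbs a shared phase shift. Hiding the signal would require a large technical effect acting differently on patients and controls, which nothing here suggests.

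Five samples from one person are correlated, so DESeq2's ordinary p-values would be too optimistic. Permuting diagnosis among participants, keeping each person's visits together, preserves that correlation in the null distribution. A gene with no true difference would then show a log2 fold change near zero and an unremarkable permutation p-value. Even with a rough between-person standard deviation of one log2 unit, 100 participants per group gives a standard error of about 0.14. The true effect is thus about seven standard errors from zero and 3.5 above the fold-change threshold.

The gene should appear upregulated in patients in each stratum, with a log2 fold change close to 1 and an adjusted p below 0.05, given enough permutations to resolve small p-values. It should pass both thresholds comfortably.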